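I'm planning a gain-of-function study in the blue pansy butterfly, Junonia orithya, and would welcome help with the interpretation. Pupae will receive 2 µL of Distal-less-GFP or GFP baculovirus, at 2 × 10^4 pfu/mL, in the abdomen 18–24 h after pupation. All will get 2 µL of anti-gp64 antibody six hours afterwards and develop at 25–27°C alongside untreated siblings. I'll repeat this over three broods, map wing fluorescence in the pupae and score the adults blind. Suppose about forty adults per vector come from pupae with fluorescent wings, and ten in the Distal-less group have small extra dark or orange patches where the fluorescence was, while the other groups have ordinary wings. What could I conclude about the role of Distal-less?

The first alternative I would consider is damage, because injured pupal wing tissue can produce ectopic dark and orange patterns. However, you inject into the abdomen, and your GFP animals receive the same needle, virus dose and antibody and also have infected wings. For the procedure to explain the patches, it would have to affect a quarter of one group and none of the other. Ten of forty against none of forty is very unlikely by chance (roughly p = 0.001), and the match to the earlier fluorescence ties the effect to expressing tissue.

A subtler possibility is that Distal-less-GFP stresses cells more than GFP does and so triggers a wound response. Your control does not strictly exclude this, but the fusion would have to cause appreciable local injury, and you describe no missing scales or distorted wing tissue. Since Distal-less is normally expressed in developing eyespots, a patterning effect is the likelier reading. Checking that the patches consist of intact, properly arranged scales would support it, and a DNA-binding-defective fusion would be the stricter test.

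You could reasonably conclude that ectopic Distal-less, supplied as a GFP fusion, is sufficient to induce small dark or orange pattern elements in responsive pupal wing tissue, supporting a role in specifying scale colour. It did so in about 25% of adults from fluorescent pupae, and incomplete penetrance is unsurprising with mosaic expression that varies in level, position and timing. The result would not show that Distal-less is required for normal eyespots, which needs loss of function, or that it can organise a complete one. Nor would the absence of complete eyespots rule out that ability at an earlier stage, since your expression begins after eyespot centres are normally specified.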